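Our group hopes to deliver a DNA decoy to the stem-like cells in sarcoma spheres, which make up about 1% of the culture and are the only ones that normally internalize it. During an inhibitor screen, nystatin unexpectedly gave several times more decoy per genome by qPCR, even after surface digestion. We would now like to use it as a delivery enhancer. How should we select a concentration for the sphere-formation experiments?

Find out which cells hold the extra decoy. Nystatin may be perforating the ordinary majority, which could multiply the digestion-resistant signal even while delivery to your targets falls.

At each concentration, combine fluorescent decoy, a membrane-impermeant dye and your stem-cell marker. With 1% natural uptake, every additional 1% of cells that leak adds about one control's worth of signal, scaled by their relative decoy brightness. This rule is approximate and unproven, so verify localization by confocal microscopy. Proceed only if intact target cells gain decoy, and recheck in every new cell model.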